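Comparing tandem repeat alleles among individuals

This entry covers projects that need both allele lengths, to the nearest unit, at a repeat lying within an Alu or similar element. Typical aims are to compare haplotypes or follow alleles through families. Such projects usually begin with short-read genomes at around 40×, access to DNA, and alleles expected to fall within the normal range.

The customary approach is to run a repeat caller on the genomes, but this can misgenotype most carriers of longer normal alleles. Even when an allele fits within a read, few reads span it with informative flanks. How far this varies among loci is not well established.

1. Reserve the genomes for SNP haplotyping and sample selection, which they handle well.
2. Amplify from unique flanks by long-range PCR in everyone being compared. Retesting only doubtful calls overlooks false homozygotes.
3. Record product sizes on a gel, to give a rough check on later calls.
4. Sequence the amplicons deeply with long reads. Around 3,000 spanning nanopore reads per sample can support both consensus sequences.
5. Fix one basecalling model and one set of TRGT repeat boundaries, because changing either can mimic a length difference.
6. Review reads against gels and haplotypes, since PCR can stutter or lose the longer allele.
7. Size a subset independently, for example by capillary electrophoresis, before treating counts as exact or as a benchmark. Extra depth cannot remove a systematic offset.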